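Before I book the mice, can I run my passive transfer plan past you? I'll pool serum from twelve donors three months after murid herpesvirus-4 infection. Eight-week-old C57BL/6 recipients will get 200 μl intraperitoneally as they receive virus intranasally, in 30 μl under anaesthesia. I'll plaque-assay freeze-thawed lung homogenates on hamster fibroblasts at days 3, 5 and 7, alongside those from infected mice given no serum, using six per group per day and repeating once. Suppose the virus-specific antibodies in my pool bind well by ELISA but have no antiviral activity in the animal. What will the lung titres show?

If the antibodies do nothing in the animal, I need to ask whether anything else could separate serum recipients from untreated mice.

My first thought is that the controls get no serum, so the comparison includes everything else in the pool. Could cytokines or transferred virus matter? Three months after infection, the acute interferon response is long over, and the virus is latent in cells that are removed when serum is prepared. Any residual cytokines would be diluted roughly tenfold in the recipient and mostly cleared within hours. They would have to shift lung titres severalfold for days to mislead you, and I wouldn't expect that from 200 μl of mouse serum given into the peritoneum.

I also wonder about antibody carried into the homogenate, where it could meet virus released by freeze-thawing and suppress plaques. If the lungs retain roughly 1–2% of the dose, that is 2–4 μl of donor serum in perhaps 1–2 ml, or a dilution of several hundredfold. The serial dilutions needed to count plaques reduce it further, although they wouldn't necessarily reverse binding that had already occurred. An artefact would therefore need fairly potent neutralisation. ELISA binding doesn't imply that, and a pool that potent would be unlikely to do nothing at its much higher concentration in the mouse.

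I therefore expect essentially the same lung titres in both groups on days 3, 5 and 7. They should follow the usual acute course, rising from day 3 to a peak around days 5–7, possibly starting to fall by day 7, with no consistent reduction in serum recipients. You can book the mice on this plan. A naive-serum group would help attribute any protection you did see to immunity, but its absence doesn't change this prediction.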